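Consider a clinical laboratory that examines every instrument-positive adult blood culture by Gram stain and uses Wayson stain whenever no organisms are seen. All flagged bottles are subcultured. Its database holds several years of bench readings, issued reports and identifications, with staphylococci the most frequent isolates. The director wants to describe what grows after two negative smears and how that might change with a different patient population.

Question 1. The usual approach is to apply the overall isolate percentages to these bottles and predict staphylococci. What is wrong with it?

Answer. It assumes that every group has the same chance of being overlooked. Staphylococci are nearly always seen. Of the organisms Gram staining does miss, Wayson can be expected to reveal most Gram-negatives, around half of Gram-positive cocci and only a small minority of yeasts. The differences are large enough to outweigh prevalence. Excellent overall sensitivity offers no reassurance, since it mainly reflects common, easily seen organisms.

Question 2. How should the laboratory work out the answer?

Answer. Join at least a year of flagged cultures to their first Gram reading, Wayson reading and identification, leaving out quality control material. Use bench entries, as issued reports may include corrections made after Wayson. Keep Candida albicans apart from other yeasts.

For every group, count those detected by the first Gram (G), by Wayson alone (W), and by neither (M). Compute the rescue rate, W/(W+M), the double-miss rate, M/(G+W+M), and the group's fraction of all double misses. For a new population, multiply each group's expected prevalence by its double-miss rate, then scale the products to total one.

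Verify that rescued, missed and no-growth cultures sum to all eligible initially negative cultures. Include further years if confidence intervals cannot settle the order.

Question 3. What should staff assume in the meantime, and how firmly?

Answer. Most such bottles will grow nothing. When one grows, yeast is the best guess, at roughly one in two, and it is usually C. albicans. Staff should watch subcultures for yeasts and never rule out candidemia on these smears. This guidance comes from a single centre and may fail for children, other bottles or other stains. Some of Wayson's benefit may also be just a second look. If local counts confirm that yeasts dominate, acridine orange is worth evaluating, although it requires fluorescence microscopy.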